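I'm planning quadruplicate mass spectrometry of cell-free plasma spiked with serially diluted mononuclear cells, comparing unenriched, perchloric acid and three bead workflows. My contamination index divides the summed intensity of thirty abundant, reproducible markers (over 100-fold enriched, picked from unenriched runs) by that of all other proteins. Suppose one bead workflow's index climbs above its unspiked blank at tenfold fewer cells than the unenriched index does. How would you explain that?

Let's start with the fraction. On top we have cellular markers, and underneath we have everything else, which in unenriched plasma is dominated by albumin and a few other abundant proteins. A small cellular contribution is hard to detect against that background. Beads have limited, selective binding surfaces, so they leave much of the albumin behind while concentrating cellular proteins. They may also carry cells or debris through the washes. Either way, each added cell contributes more of the measured sample.

Could we be misled by choosing our markers from unenriched runs? Beads recover proteins unevenly, so some markers will be overrepresented and others lost. But missing the beads' favourite cellular proteins would usually make our index less sensitive. To invent a general tenfold effect, a few exceptionally well-captured markers would have to dominate the sum. That is unlikely with thirty abundant proteins, and we can see whether most rise together. Comparing each workflow with its own blank also accounts for its different baseline.

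We might also cross the threshold earlier because that blank is unusually tight. This could shift the apparent onset by a dilution step, but it wouldn't explain a larger marker response throughout the series.

So the likeliest explanation is that this bead workflow preferentially recovers cell-derived material relative to plasma proteins, making it susceptible to contamination at roughly tenfold lower cell counts. We should expect other cellular proteins to rise alongside the markers, and samples for this workflow will need particularly thorough cell removal.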